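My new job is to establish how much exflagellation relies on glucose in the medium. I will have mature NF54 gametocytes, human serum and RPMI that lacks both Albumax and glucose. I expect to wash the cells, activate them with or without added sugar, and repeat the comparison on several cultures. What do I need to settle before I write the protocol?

I must keep 0.1% serum, 10 µL per 10 mL, in all washes and at activation. Dropping serum completely makes exflagellation erratic even with abundant glucose, probably because the cells need something else it contains. The customary 10% supplies roughly 500 µM glucose and conceals the requirement. At 0.1%, the contribution is around 5 µM, well under the 100 µM or so that gives half the maximum, and exflagellation is full with added glucose and absent without. I'll write 0.1% into both arms.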